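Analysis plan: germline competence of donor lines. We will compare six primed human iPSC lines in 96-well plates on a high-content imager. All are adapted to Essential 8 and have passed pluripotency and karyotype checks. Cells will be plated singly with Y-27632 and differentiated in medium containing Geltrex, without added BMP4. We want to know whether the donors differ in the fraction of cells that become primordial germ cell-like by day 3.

The customary schedule, overnight attachment followed by matrix at the first feed, would make every donor look incompetent. Geltrex first supplied at 24 hours yields epiblast-like or amniotic cysts without germ cell-like cells.

We will therefore seed 35,000 cells/cm² on wells coated with 1% Geltrex and overlay each plate 2.5 hours after its own seeding. This overlay will be Essential 8 with 4% Geltrex, mixed cold, and 10 µM Y-27632, since the cells are freshly dissociated. The inhibitor will be withdrawn 24 hours after seeding and the overlay renewed daily.

The endpoint is the number of TFAP2C/SOX17/NANOG triple-positive cells divided by all nuclei, expected to be a few percent. Wells given 500 nM LDN193189 for the first two days will define background.

Before attributing a low value to a donor, we will review the logged overlay time and concentration. Because the best interval is only coarsely known, each line will also receive overlays at 2, 12 and 24 hours in separate wells, scored by the same endpoint.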